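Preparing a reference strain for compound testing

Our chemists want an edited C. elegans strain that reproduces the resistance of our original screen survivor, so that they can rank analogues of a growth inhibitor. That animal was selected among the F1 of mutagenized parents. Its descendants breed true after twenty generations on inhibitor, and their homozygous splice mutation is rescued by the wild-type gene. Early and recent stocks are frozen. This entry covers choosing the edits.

The survivor was an F1, but its known mutation behaves like a recessive loss of function. A second heterozygous mutation may have contributed and then disappeared once the splice allele became homozygous and sufficient. Copying the recent stock could therefore rank analogues against the wrong genotype.

1. Sequence the oldest unbackcrossed stock and its parent before finalizing edits. Selfing purges a dispensable partner with lethal or sterile homozygotes, leaving roughly 6% carriers after five generations unless selection or linkage delays it.
2. Keep heterozygous protein-altering and splice calls, even at low fractions or in essential genes, because the partner may already be declining.
3. Make the splice edit and assay one and two copies. If one reproduces the survivor's resistance, no partner is needed.
4. Otherwise, map and knock down each candidate in wild type on inhibitor. Partial knockdown can expose essential genes, although a negative result clears none.
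5. Test many double and single heterozygotes at the original dose. Partner loss is sparsely documented, so require evidence that only the double survives.
6. Supply the validated genotype, with lethal or sterile alleles balanced and checked after thawing, so that the reference cannot silently change.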